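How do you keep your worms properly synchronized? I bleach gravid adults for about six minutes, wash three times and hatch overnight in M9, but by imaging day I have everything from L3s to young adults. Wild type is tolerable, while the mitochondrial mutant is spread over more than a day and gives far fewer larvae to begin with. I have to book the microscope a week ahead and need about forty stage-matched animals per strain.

I'd switch to a short timed egg lay, start the mutant earlier, and hand-pick L4s the day before imaging. Mitochondrial mutants often develop slowly and unevenly even from a synchronized start, and may tolerate bleach and starvation poorly. For forty animals, picking is the most dependable approach.

- Keep both strains well fed at a steady 20 °C for two or three generations, since starvation and contamination add variation.

- Let about 30 wild-type adults lay for two hours, and 60 to 80 mutants for three, then remove them. Use mothers early in their laying period and aim for 150 to 200 eggs per strain, adding adults as needed.

- Time one trial before booking. Wild type reaches mid-L4 roughly 50 to 55 hours after laying, while the mutant may need one to several days longer. Count backward from your slot for each strain.

- Set up three mutant cohorts, one at the predicted time and the others 12 hours either side, so that one will fit the booking.

- Pick about 60 mid-L4s per strain, using the pale vulval crescent, and image them 24 hours later as day-one adults. Check in the trial whether the mutant needs longer to carry its first row of embryos. If you need L4s, pick just before the session and confirm the Christmas tree vulva under the microscope.

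If the mutant lays too slowly, keep bleaching but make it gentler, as six minutes may be killing embryos. Use fresh bleach, watch the tube, and dilute as soon as most adults have broken open, often at around four minutes. Hatch with rocking and plate within about 16 to 20 hours at equal densities on ample food, then pick L4s as above.

Look at the tube the next morning. Many unhatched eggs suggest bleach damage, unless unbleached mutant eggs hatch just as poorly or slowly. Few eggs overall means you simply need more mothers.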